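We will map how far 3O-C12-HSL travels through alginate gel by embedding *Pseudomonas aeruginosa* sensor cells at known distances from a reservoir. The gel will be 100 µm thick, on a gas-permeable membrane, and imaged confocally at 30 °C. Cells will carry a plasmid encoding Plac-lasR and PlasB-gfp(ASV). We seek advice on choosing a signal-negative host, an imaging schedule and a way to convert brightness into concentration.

**Comments.** Readers will ask whether embedded cells get enough oxygen to mature GFP, but a thin gel on a permeable membrane should provide it.

My concern is that a physical quantity will be inferred from a living detector whose specifications have not been measured in this setting. Expression, turnover and sensitivity depend on the host and conditions as well as the construct. Any shortfall in them gets attributed to the process being studied.

Here, a shortage of receptor would look like a gel that blocks the signal. Slow reporter accumulation would look like slow transport, particularly far from the reservoir, where low doses take longer to turn cells on. Both errors would shorten the apparent range. These problems can occur in *P. aeruginosa*, although the evidence is limited and not all groups see them, so the proposal should include checks.

Specify a ΔlasI host with chromosomal lasR intact. Plac-lasR can furnish no detectable LasR activity, probably owing to a weak promoter. Accept a lasR deletion only after showing complementation, by comparing both sensor-carrying hosts with solvent and 1 µM signal for about six hours.

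Allow for a GFP(ASV) half-life of roughly six hours until you have measured it in nutrient-free, signal-free buffer. Embed uninduced cells and image for at least six hours. Fluorescence may take hours to plateau and longer to fade, so a frame cannot be read as an instantaneous concentration map.

Calibrate in uniformly dosed gels on that same schedule. Sensitivity differs widely between setups, for unknown reasons, and 1 µM may not give the maximum. Use a solvent control and log-spaced doses from 1 nM to at least 10 µM, demonstrate a plateau, and then sample densely around the midpoint.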